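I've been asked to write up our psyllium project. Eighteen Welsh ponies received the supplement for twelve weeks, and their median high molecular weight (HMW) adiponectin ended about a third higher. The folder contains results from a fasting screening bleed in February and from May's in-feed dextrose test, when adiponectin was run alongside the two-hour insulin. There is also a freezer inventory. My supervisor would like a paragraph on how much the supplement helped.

Data like these arise when someone economises by running everything on the insulin tube, reasoning that adiponectin hardly responds to meals. That seems true of the total, but the HMW form can gain a fifth to a half within two hours of dextrose. Our entire increase fits inside that range.

My first job is therefore to find May's pre-meal plasma in the inventory and have it assayed. Comparing that with February gives me the resting change. I'll also subtract each pony's May pre-meal value from its two-hour value, test the differences by Wilcoxon signed-rank, and see how much of the apparent benefit they cover.

Could I just discount May by a standard percentage? No, because some ponies won't have risen at all and others will have risen a lot.

If the tubes are gone and the ponies are still on psyllium, I'll request another bleed under February's conditions, with at least three hours off hay and concentrates. Otherwise, my paragraph must say that supplement and sampling effects cannot be separated.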